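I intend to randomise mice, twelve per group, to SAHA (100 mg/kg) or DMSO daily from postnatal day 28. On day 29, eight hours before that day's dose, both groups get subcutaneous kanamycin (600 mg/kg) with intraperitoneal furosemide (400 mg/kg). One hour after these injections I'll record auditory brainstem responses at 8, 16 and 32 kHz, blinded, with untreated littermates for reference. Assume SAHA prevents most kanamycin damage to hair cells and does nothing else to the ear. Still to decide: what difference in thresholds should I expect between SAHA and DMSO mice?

Your thresholds will reflect whatever limits hearing one hour after the injections, so the two drugs' time courses matter. Furosemide blocks NKCC1 in the stria vascularis and, at 400 mg/kg, sharply reduces the endocochlear potential within minutes, with recovery taking hours. That potential drives transduction and cochlear amplification, so even perfectly healthy hair cells respond poorly without it. You should expect a shift of several tens of decibels, as a rough estimate, which SAHA would not prevent on your assumption.

Kanamycin injury develops more slowly. At one hour the drug is still entering the cochlea and hair cells, and most of their death follows over the next day or several days. There is therefore little damage yet for SAHA to have prevented, and any early benefit would be masked by furosemide.

Lasting injury from furosemide itself is a much smaller concern. The effect of a single dose is largely reversible, and both groups receive it, so it should not obscure substantial protection later.

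Expect essentially no difference between SAHA and DMSO mice at 8, 16 or 32 kHz. Both should have markedly higher thresholds than untreated littermates, possibly reaching your equipment's limit, and this would not mean that SAHA had failed. Move the main recording to about one to two weeks after the injections, add a furosemide-only group to confirm recovery, and count outer hair cells afterwards. At that point SAHA mice should have lower thresholds, plausibly by tens of decibels where kanamycin damage is substantial.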